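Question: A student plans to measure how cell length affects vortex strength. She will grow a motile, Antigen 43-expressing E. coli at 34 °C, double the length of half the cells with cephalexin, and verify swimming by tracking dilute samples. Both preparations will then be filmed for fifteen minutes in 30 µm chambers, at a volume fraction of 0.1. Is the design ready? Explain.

Model answer: The design assumes that a treatment which leaves solitary behaviour intact changes nothing but geometry in a group. Yet properties that act between neighbours stay invisible until neighbours are present.

Her tracking thus cannot exclude adhesion. Cephalexin elongation can strongly promote Antigen 43 autoaggregation, by an unknown mechanism. Moving clusters might exaggerate apparent vortex strength, though the error is uncharacterised. They could even conceal the opposite trend, since in one nonaggregating background longer cells move less collectively at this depth.

She should first look for clusters in both preparations after fifteen minutes at 0.1. If Antigen 43 causes them, she needs the adhesin deletion, Δflu, at both lengths. Before filming, she should establish that deletion alone preserves collective motion and chemotaxis, and that treated mutants are dispersed and swim normally.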